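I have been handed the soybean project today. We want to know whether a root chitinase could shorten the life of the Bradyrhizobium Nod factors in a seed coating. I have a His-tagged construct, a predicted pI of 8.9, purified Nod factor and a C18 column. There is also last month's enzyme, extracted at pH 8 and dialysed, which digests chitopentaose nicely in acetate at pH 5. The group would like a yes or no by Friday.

Swapping substrates in the existing assay is tempting, but I could only trust a yes. A chitinase handled that way can digest chitin oligomers while its Nod factor activity stays hidden. I need a new batch.

I'll extract cold at pH 7.5, well below the pI, and elute from nickel resin with 600 mM imidazole at that pH. Straight away I'll add an equal volume of glycerol, then 500 mM sodium acetate, pH 4.0, to reach pH 7.0, working out the amount on blank buffer beforehand. Strong dilution into the assay will deal with the imidazole, so I can skip dialysis and start that day.

Reactions will get 0.25 µg/mL enzyme and 60 µM Nod factor in 25 mM potassium phosphate, pH 7.0, with 0.5% DMSO and 10 µg/mL BSA. After 12 hours at 37 °C, I'll compare butanol extracts with an empty-vector control by HPLC.

This recipe rests on one enzyme, and nobody knows which change matters, so I'll keep them all. If nothing appears, I'll try pH 5, 6 and 7, more enzyme with matched imidazole controls, and another Nod factor before answering.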